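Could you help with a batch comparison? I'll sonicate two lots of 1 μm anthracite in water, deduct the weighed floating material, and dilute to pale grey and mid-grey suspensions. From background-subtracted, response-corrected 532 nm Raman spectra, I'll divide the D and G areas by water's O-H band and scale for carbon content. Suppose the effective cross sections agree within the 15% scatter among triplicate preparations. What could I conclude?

The D and G areas respond to aromatic carbon that the laser reaches and whose scattered light escapes, while the O-H band reports the water in the same probed volume. Water has a weak bending band near 1640 cm⁻¹ that overlaps G, and coal can fluoresce, but subtracting the water blank and baseline handles these. Without suspended coal there would be no D and G pair, so the background could not manufacture agreement.

Absorption by the suspension is the first concern, since a darker sample shrinks the probed volume. However, it shrinks that volume for carbon and water together, so the loss cancels in the ratio. What remains is the difference in attenuation between the carbon bands, near 575 nm, and the water band, near 650 nm. Micron-sized coal is nearly neutral across that range, and in grey suspensions the residual should be roughly a few percent, well below the scatter. Agreement between pale and mid-grey samples would check this directly.

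Absorption within each grain does not cancel. Green light penetrates anthracite only roughly a tenth of a micrometre, so the signal comes mainly from an outer shell, and the cross section per total carbon depends on particle size. That matters greatly for an intrinsic value, but it is part of what an effective cross section means. With both lots at 1 μm and dispersed alike, hiding a large intrinsic difference would require a coincidental, compensating difference in size or aggregation.

The supported conclusion is that the two lots, as prepared, have the same effective D and G cross sections at 532 nm within the method's precision, with no detectable concentration dependence over this range. Triplicates with 15% scatter leave a difference of roughly 20 to 30% possible. The result applies to the suspended fraction at this particle size and does not establish identical bulk chemistry.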